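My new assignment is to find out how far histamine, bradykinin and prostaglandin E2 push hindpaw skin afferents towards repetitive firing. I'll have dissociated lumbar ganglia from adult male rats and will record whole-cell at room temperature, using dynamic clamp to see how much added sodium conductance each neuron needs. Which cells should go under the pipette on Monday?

My instinct says small ones, since many are nociceptors. But their conductance requirement falls by a third or less, which I could easily miss. In medium–large cells it falls by roughly half to two-thirds. Nothing in my brief singles out C-fibres, so I want transiently spiking neurons above 30 µm. About 40% won't fire repetitively at any tolerable conductance, so I'll book extra rig time.

I'll set each cell to −65 mV and locate rheobase within 50 pA using 0.5 s steps. Then I'll raise a virtual NaV1.3-like conductance until a 2 s step at rheobase gives more than three spikes. That conductance divided by capacitance is g*.

With the mediators on at 10 µM each, I must reset the voltage and find rheobase afresh before measuring again. A cell that now fires repetitively unaided scores zero and stays in. Because zeros can occur, I'll analyse baseline minus exposure. I'll describe the cells as putative A-fibre neurons, and Monday starts with measuring diameters.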